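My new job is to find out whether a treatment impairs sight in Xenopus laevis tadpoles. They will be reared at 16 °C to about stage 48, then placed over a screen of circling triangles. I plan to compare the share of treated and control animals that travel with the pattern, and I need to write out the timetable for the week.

My instinct is to keep everyone well fed up to the test, but satiated tadpoles often swim too little to score. That is bench experience, and whether fullness itself is the cause is unsettled. Taking food away 24 hours ahead works, so that goes on the calendar first, for every group alike.

On the day, I'll put three to five animals in each 15 cm dish of 0.1× Marc's Modified Ringer's, with the triangles moving at 18 degrees per second. At 15 minutes I'll mark each as clockwise, counterclockwise or other. Then I'll reverse the pattern, score after another 15 minutes, and average the phases. Lying still counts as other and is no evidence of blindness. I need blind controls too, since roughly two in five of them go the right way, against about four in five sighted animals.

The fast mustn't creep into our color-avoidance protocol, because in practice hungry tadpoles fail to learn. That sheet will say to feed directly before training and keep food available throughout.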